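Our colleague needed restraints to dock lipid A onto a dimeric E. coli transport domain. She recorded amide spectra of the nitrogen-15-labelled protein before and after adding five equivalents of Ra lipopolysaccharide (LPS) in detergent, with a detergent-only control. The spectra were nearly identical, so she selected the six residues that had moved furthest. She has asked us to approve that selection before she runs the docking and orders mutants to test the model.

The docking should wait until the titration has been repeated with smooth LPS. Ra LPS is a rough form, and its poor solubility can leave a real site almost empty despite detergent and a nominal excess. Her six residues may be noise, which the model and mutants would inherit. The O-antigen of smooth LPS improves dispersal even when only lipid A binds.

She should titrate purified material in matched buffer without detergent, from 0.1 to roughly 0.8 mg/mL. Before each increase, she should compare peak heights with the LPS-free spectrum. Domain-wide fading, possible at 0.2–0.5 mg/mL, probably reflects micelle binding and supplies no site restraints.

If the peaks survive, she should calculate √(ΔδH² + (0.14ΔδN)²) and keep residues that exceed twice the standard deviation of the shifts and cluster on the dimer. Small, unsaturated shifts are normal. They will restrain a region without fixing a pose.

This advice rests on a single transport system, so she should check that the cluster reproduces with her preparation before ordering mutants.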